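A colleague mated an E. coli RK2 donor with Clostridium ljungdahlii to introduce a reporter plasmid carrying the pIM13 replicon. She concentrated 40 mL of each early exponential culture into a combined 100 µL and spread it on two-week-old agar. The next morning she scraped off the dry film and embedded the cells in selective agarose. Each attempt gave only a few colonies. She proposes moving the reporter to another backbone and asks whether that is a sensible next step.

Yes, she should change the backbone. Before anyone starts cloning to rescue a poor mating, it is worth asking whether the cells stayed wet. Transfer suffers when a large volume, fresh agar or a sealed bag leaves water around the cells, probably because donors and recipients are not held together. Her mixture, however, became a dry film on aged agar, and it contained plenty of cells. She has no reason to spend time on further drying treatments.

The replicon is the natural suspect. A plasmid that enters a recipient must also be maintained there to give a colony, and in this species pCB102 can outperform pIM13 by roughly two orders of magnitude.

She should put the reporter on a pCB102 backbone with the same marker and transfer origin, then repeat her mating unchanged, with the original plasmid alongside. After three to seven days of selection, she can compare transconjugants per recipient to see the gain for her construct. Recovering the plasmid into E. coli and digesting it will show whether it arrived intact.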